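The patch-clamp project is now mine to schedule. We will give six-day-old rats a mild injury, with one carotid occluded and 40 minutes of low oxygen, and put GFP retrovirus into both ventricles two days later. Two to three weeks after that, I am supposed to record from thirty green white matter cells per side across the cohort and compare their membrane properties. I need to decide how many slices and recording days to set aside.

Everything depends on how many green cells I can find. After the full 75 minutes of 8% oxygen, rats on this schedule have fewer labeled cells in the injured hemisphere. My money is on a loss of dividing progenitors, since the virus labels only cells that divide, though death after infection or poor access could also do it. I have a suspicion that our gentler insult could leave a gap too, and I want it measured before ordering more pups.

First, I will fix a few brains 48 hours after injection and a few at recording age, including hypoxia-only shams to check the contralateral baseline. In matched sections, I will divide the injured side's green cell count by the opposite side's to get R. The number that sets my schedule is R in the white matter at recording age.

Second, if that number is low, my opening move will be to search about 1/R times as much injured tissue. At 0.5, that means two injured half-slices for every contralateral one. I will see in the first sessions whether that gives me enough patchable cells.

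Third, I will log green cells per slice and identify cell types with GFAP and GST-pi afterward, leaving faint and double-negative cells in separate groups. Thirty recordings per side will tell me nothing about abundance. Before saying that a type has become more numerous, I will multiply its injured-to-contralateral fraction ratio in the fixed sections by R from the same region and age.

Finally, different recordings might mean that different cells were labeled or survived. Any claim of a fate switch would need littermate EdU counts at injection time and apoptosis staining of green cells first.

I will run the pilot, split slices evenly if endpoint R is near 1, and give the injured side proportionally more slices and search time if it is low.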